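A detection tag on one yeast cell-cycle mutant reportedly reverses its genetic behaviour. Tagged, it worsens defects in finishing mitosis, while untagged, it relieves them. Nobody knows why. More generally, a label's effect may depend on the mutation beside it.

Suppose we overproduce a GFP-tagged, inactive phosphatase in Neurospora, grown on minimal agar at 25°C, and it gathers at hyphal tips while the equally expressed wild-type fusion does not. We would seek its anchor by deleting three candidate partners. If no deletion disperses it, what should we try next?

The protein carries two alterations, and together these can do what neither does separately.

| Yeast | Neurospora |
|---|---|
| Cell-cycle mutation | Inactivating mutation |
| Detection tag | GFP |
| Worsened mitotic defect | Tip accumulation, possibly |

The match is logical, with no shared mechanism known. Here, weak GFP self-association might hold a locally concentrated mutant in place, so we could be hunting a nonexistent anchor.

Test the tag before deleting anything else. It can create a mutant-only location despite matched expression, replicate strains and a tagged wild type. Simply removing it, as in yeast, would end live imaging, so rebuild both alleles with unrelated, monomeric mCherry, preserving promoter, linker and position. Check wild-type activity and compare all four at similar expression. Resume the search if accumulation persists. Otherwise, report a likely artifact and check by staining untagged mutant.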